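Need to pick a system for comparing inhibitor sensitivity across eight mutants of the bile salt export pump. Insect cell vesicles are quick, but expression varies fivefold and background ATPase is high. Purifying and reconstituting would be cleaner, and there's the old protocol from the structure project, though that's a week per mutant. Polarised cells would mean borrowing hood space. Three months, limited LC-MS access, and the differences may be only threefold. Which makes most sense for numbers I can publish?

Use the insect cell vesicles and measure ATP-dependent uptake of tritiated taurocholate. This standard BSEP assay sidesteps the background ATPase and needs no LC-MS. IC50 is also largely independent of expression, provided uptake is linear and inhibitor is not depleted.

- Start with about 50 µg of vesicle protein, 4 mM MgATP and 1 to 2 µM taurocholate for two to five minutes at 37 °C, then filter rapidly and wash ice cold. Subtract uptake with AMP and check control vesicles.
- Measure each mutant's Km first and keep substrate well below it, so that altered substrate affinity does not masquerade as altered inhibitor sensitivity.
- Equalise total membrane with control vesicles, because lipophilic inhibitors partition into it. Use immunoblots to normalise Vmax.
- Run ten-point curves on three independent preparations, with wild type on every plate. Compare log IC50 values with confidence intervals, which should resolve threefold shifts.

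Pilot wild type and your poorest expresser in the first few weeks. If the signal is weak, load the membranes with cholesterol, which boosts BSEP transport, or move to HEK293 vesicles. Without radioisotope access, validate a fluorescent bile salt and save LC-MS for confirmation.

I would reconstitute only one or two key mutants if you need evidence of direct inhibition. If the old protocol uses short, saturated lipids such as DMPC, first titrate wild type in both those and a native-like mixture, since an inhibitor that enters through the bilayer may look weaker in such lipids, possibly through poorer penetration. Polarised cells are worthwhile mainly if trafficking becomes the question.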